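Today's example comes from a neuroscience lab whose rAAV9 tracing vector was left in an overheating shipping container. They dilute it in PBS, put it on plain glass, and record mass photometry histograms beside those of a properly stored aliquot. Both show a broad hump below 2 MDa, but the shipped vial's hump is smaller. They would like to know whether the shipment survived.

That smaller hump cannot reassure them. Capsids bouncing on glass apparently create false low-mass counts, which no buffer blank reproduces. Heated rAAV8 containing VP1/VP2 sticks and looks cleaner, whereas VP3-only particles keep bouncing and look broken. For rAAV9, you must check. Plot negative masses too, and calculate departures divided by all capsid events for each vial. If the humps on both sides of zero follow that fraction, suspect background. Then challenge any genome-sized peak with nuclease. And because heat can selectively remove full capsids, claim ejection only with verified empty-free stock or an internal standard.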